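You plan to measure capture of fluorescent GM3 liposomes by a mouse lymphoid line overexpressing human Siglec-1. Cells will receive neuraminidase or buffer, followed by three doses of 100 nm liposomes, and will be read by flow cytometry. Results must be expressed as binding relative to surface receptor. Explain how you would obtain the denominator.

Model answer: The denominator must be measured on samples whose targets differ in how much partner they have bound. An occupied or covered site can escape a probe, so signal varies even when amount does not. In mouse eggs recovering without microtubules, for instance, a stain for DNA breaks fades while damage persists, probably because disorganised chromosomes shut out the labelling enzyme.

Here the obstacle is the cell's own sialic acid. Removing it frees Siglec-1 for liposomes and for some antibodies. Dividing one signal by the other would then cancel part of the real gain in capture.

Clone 7-239 is unsuitable for this reason: despite nanomolar binding, it stains more brightly after neuraminidase without any need for more receptor. I would use 7D2, which also blocks ligand but is little affected. I would titrate it on both groups, stain in tubes separate from the liposomes, and divide the background-subtracted liposome median by the corresponding 7D2 median. Should 7D2 itself increase substantially, I would verify abundance by surface biotinylation and immunoblotting before dividing.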